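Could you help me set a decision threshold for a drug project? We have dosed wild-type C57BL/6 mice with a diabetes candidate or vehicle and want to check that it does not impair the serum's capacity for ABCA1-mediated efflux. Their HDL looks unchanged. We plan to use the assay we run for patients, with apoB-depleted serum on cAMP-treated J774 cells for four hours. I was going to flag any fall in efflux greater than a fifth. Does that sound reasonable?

That threshold could miss complete loss of the activity you care about. Mouse serum should give around 10-12% efflux overall, but ABCA1 probably provides only one percentage point of it, with 0-2 a reasonable bracket. Your rule requires a drop of about two points or more. Experience with patients can lead you to overrate the ABCA1 portion severalfold.

First, split your labelled cells, giving half 0.3 mM cpt-cAMP for 16-18 hours and leaving half uninduced. Put each animal's serum on both halves in at least triplicate.

Next, calculate (induced efflux − induced blank) − (uninduced efflux − uninduced blank), using serum-free wells as blanks. Compare drug and vehicle on this value, counting each mouse once and leaving negative results in. If values hover near zero, confirm that cAMP raises efflux to lipid-free apoA-I severalfold.

Finally, set your threshold and group sizes from a pilot with vehicle sera, which will also test my rather lightly supported estimate. Report a confidence interval for the drug effect, because a noisy null result will not clear the compound.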